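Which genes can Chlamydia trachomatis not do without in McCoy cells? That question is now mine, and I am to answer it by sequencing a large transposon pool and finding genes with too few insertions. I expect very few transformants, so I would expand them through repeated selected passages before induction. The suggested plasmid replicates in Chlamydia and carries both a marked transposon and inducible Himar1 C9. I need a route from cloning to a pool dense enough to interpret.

Density depends first on having a live culture to induce. With C9 and its transposon on the same replicating plasmid, transformants die out within about four to six passages under selection, even uninduced. That holds for one strain at minimum, and I won't stake the project on mine being different. E137K transformants expand and generate insertions.

1. I'll change C9's arginine 131 back to glutamine, leaving only E137K. This is the choice that matters most, since C9 transformants die out even with a riboswitch added.

2. I'll express it from the tet promoter with riboswitch A. That is a working design, whether or not this enzyme actually requires the riboswitch.

3. I'll carry a few independent transformants, uninduced, for as many passages as production will take, next to a healthy empty-vector culture. I'll count inclusions every time and select on the backbone marker. Selecting on the transposon could hide plasmid loss behind chromosomal insertions.

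4. If my lines fall away while the control flourishes, I'll repeat with a weaker enzyme. Wild-type Himar1 is reported to survive passage in Chlamydia.

5. If they expand normally, I'll add 2 mM theophylline and 10 ng/ml anhydrotetracycline at 24 hours post-infection. The recipe also appears with 2 ng/ml anhydrotetracycline, so I'll record my dose. I need to see more distinct chromosomal insertions in induced cultures than in uninduced ones.

6. I'll size production from that pilot. E137K gives up more than half of C9's activity in E. coli, but the penalty here is unclear, and a sparse pool leaves genes empty by chance. I'll also freeze uninduced stock, because the plasmid can eventually be lost under induction.

I'm going to order the E137K construct and pool independent inductions until new insertion sites level off, then call candidate essential genes.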